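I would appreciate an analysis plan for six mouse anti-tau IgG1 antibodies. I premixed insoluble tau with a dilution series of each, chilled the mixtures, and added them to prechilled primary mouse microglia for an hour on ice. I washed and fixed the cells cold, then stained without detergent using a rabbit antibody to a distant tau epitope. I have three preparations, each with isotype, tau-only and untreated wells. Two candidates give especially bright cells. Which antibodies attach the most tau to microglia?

Your two bright candidates are the likely leaders. More staining can mean worse performance when warm microglia spend hours taking up and degrading tau, because Fcγ receptor engagement can speed clearance and dim the cells. Your cells stayed on ice, where internalisation and lysosomal digestion are effectively stopped. You are measuring tau held on the surface, so the ordinary reading applies.

1. Check that all images within a preparation used the same exposure and that the brightest wells are not saturated. Exclude damaged cells, which can bind protein nonspecifically.
2. Outline cells using a channel independent of tau, such as transmitted light. Leave out aggregates lying on bare plastic.
3. Measure integrated tau fluorescence per cell, and subtract the mean from untreated wells. Call the result B.
4. At each concentration, calculate antibody-dependent binding as B(candidate) − B(isotype), using the isotype from the same preparation. Confirm that isotype and tau-only wells look similar.
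5. Plot binding against concentration and rank the candidates with the highest first. Inspect the whole curve, since excess free antibody can change complex size or compete for receptors.
6. Average replicate wells within each preparation, then report the mean and spread across the three preparations. Treat candidates whose order keeps changing as tied.
7. Confirm on immobilised tau that none of the candidates obstructs the rabbit detection antibody, which would make its binding look falsely low.
8. To learn whether attachment uses Fcγ receptors, repeat the leaders on ice after anti-CD16/CD32 pretreatment. Receptor-dependent binding should fall.

If the same two stay on top across preparations, report them as the best at attaching tau to the microglial surface. What the cells later do with that tau would need a separate experiment at 37°C.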